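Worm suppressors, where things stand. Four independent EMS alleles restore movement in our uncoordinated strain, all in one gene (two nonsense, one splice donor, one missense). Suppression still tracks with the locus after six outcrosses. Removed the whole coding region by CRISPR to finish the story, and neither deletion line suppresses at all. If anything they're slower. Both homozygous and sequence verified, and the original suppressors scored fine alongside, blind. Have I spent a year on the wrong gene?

Very unlikely. Four independent alleles in one gene, with linkage through six outcrosses, is strong evidence. More probably, removing the whole coding region does something your EMS alleles don't. Even nonsense alleles need not behave like a deletion, so the test of the gene is to recreate the exact mutations.

My first suspect is that the deletion also removes another element, such as a gene or small RNA within an intron, or a neighbour's enhancer. It could also disturb a downstream gene in an operon. The resulting movement defect could mask suppression, which fits the slower worms. Check the interval on WormBase, and cross the deletion away from the unc mutation to see whether it is slow alone.

Next, suppression may need a residual or truncated product. Nonsense and splice alleles can spare an isoform or leave a working fragment, so partial loss could help while complete loss hurts. Map all four against the isoforms and domains, looking for something they all spare. A less likely explanation is transcriptional adaptation, in which decay of the mutant message upregulates related genes. It occurs in worms, but explains your missense allele poorly.

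I'd now make three separate edits in the original unsuppressed strain: recreate one EMS nonsense allele, recreate the missense, and put an early stop cassette in an exon shared by all isoforms. Score them beside that strain, the original suppressors and the deletion. If a recreated allele suppresses, you have the right gene. If the cassette does too, suspect collateral damage from the deletion and measure neighbouring transcripts, then paralogues if those are normal. Even an early stop may leave some product, so check for protein before calling it a null. If only the recreated alleles work, residual product is the likely explanation, and isoform-specific or domain deletions come next.

While those are under way, cross a suppressor to the deletion, keeping the unc mutation homozygous, and score it against each allele over wild type. For a recessive suppressor, suppression over the deletion supports reduced function at this locus, without proving complete loss. Use blind thrashing counts on age-matched adults to catch partial effects.

Only if the recreated alleles fail would I reopen the mapping, by repairing the mutation in an original suppressor and sequencing for linked variants.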